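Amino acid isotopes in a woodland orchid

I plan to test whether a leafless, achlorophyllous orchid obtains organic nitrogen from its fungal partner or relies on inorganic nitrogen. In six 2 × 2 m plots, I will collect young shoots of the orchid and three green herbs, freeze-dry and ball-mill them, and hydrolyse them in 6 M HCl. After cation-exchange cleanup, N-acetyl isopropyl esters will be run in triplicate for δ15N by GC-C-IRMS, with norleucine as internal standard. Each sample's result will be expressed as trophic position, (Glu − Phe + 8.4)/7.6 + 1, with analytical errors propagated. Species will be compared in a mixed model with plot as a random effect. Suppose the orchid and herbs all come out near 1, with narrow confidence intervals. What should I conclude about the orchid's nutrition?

Suppose we travel with a nitrogen atom from the fungus into an orchid shoot. It might cross a living interface as an amino acid, be released when a fungal coil is digested, or arrive as ammonium. It then passes through underground tissues, perhaps spends months in storage, and moves upward in a transport compound such as glutamine or asparagine. Only then does it enter the protein we sample.

The trophic equation reads the gap between glutamate and phenylalanine. It works in animals because they cannot make phenylalanine and so inherit its signature, while their glutamate becomes enriched. If the orchid simply incorporated fungal amino acids unchanged, we would expect it to inherit the fungal position, roughly two or above. But losing chlorophyll does not remove amino acid synthesis. The orchid can strip nitrogen from imported compounds, reassimilate it, make its own phenylalanine and divert some into phenolics, enriching what remains. That can rebuild the ordinary plant gap of about minus 8.4 per mil whichever form of nitrogen arrived.

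Could the chemistry explain the result instead? Acid hydrolysis converts glutamine to glutamate, but that is already part of the conventional measurement. Cleanup and derivatisation can fractionate isotopes, yet herbs falling near one argue against a large distortion. The equation also has the correct sign and the usual offset for these plants. Narrow intervals therefore show that we measured the gap precisely, but both nutritional routes can still predict that same gap. We have not measured the fungus either, so even its starting signature is an assumption.

I would conclude only that the orchid's shoots have a plant-like spacing between glutamate and phenylalanine, leaving the form of nitrogen supplied unresolved. I am quite confident that reading this as reliance on inorganic nitrogen risks mistaking the orchid's own metabolism for its diet. To pursue that distinction, I would add a tracer experiment following carbon-13 and nitrogen-15 labelled amino acids from a hyphae-only compartment into orchid compounds.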